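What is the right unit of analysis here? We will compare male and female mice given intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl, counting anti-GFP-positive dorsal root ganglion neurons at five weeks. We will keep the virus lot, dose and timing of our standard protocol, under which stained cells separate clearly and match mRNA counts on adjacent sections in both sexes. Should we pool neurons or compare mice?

Best answer: Either analysis depends on classifying cells correctly from a potentially weak label, and labels close to background tend to yield undercounts. Tagged GluCl can behave that way, probably through poor accumulation. One would then count its mRNA by in situ hybridisation, using a negative-probe threshold and injected Cre-negative mice for leak.

That problem requires positives and negatives to overlap, though. Under your exact conditions they separate, and an independent count agrees, which is what justifies using antibodies.

Stain as planned, score roughly 300 neurons per animal, and calculate one percentage for each. Compare those between sexes with the mouse as the replicate, since neurons from one animal share an injection.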